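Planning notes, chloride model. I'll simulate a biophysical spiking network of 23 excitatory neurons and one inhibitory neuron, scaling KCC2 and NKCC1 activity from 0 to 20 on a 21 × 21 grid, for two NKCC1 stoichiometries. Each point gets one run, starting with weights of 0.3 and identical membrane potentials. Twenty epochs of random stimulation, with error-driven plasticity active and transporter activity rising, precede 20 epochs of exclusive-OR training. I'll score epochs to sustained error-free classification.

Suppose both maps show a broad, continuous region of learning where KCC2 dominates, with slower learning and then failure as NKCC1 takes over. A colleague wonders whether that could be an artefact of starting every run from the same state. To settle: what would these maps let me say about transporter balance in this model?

Let's imagine our maps turn out to be misleading and work backwards. Every grid point shares one starting state, so agreement between neighbours cannot expose a bias in that state. Identical weights might keep neurons behaving as copies, or happen to sit close to a solution.

But what state do we actually start training from? We first apply twenty epochs of random stimulation with plasticity active. Membrane potentials forget their initial values within a few time constants, and differing spike histories pull the weights apart. Uniform weights also contain no built-in exclusive-OR solution. For the common start to create our pattern, its influence would have to survive all this and mimic an orderly dependence on chloride transport under both stoichiometries. That is unlikely, although the 0.3 weight scale could shift the boundary somewhat.

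We also have a direct mechanism. KCC2 exports chloride and keeps inhibition effective, whereas NKCC1 imports it and makes the GABA reversal potential more positive. Exclusive-OR requires suppressing the output when both inputs are active, so weakening inhibition should slow learning and eventually prevent it. Single runs may make the edge ragged, but would hardly produce a broad, continuous region.

So we can say that, in this model and training protocol, KCC2-dominated balance supports learning over a wide range, while increasing NKCC1 dominance impairs it under either stoichiometry. Failure here means missing the criterion within twenty epochs. Varied starting weights would refine the boundary, but the main conclusion stands.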